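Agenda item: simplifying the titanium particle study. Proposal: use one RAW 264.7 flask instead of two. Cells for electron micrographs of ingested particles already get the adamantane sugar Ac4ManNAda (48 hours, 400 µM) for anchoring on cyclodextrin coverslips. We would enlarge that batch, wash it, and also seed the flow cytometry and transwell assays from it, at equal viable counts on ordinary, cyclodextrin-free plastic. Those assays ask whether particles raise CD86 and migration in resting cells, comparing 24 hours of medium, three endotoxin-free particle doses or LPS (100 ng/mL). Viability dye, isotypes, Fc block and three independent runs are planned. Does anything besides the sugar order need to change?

Sharing the flask means that every cell in the functional assays will have spent two days in 400 µM of a modified sugar. Washing removes the free compound, but the adamantane already built into surface glycans stays, which is why the anchoring works. Ordinary plastic removes the cyclodextrin interaction, so I would not expect the cells to be tethered in the transwells. It does not undo what the feeding did to them.

That is a substantial exposure for a macrophage line. Acetylated mannosamine analogues can alter sialylation and metabolism at such concentrations, and surface sialic acids help regulate both adhesion and activation. I don't know that this one activates RAW 264.7 cells, but CD86 and migration are both plausible things for it to shift, and your question depends on the cells starting at rest.

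The planned controls could all look satisfactory despite that. The medium group would be sugar-treated too, so a raised baseline would pass as normal. LPS at 100 ng/mL is strong enough to give a clear response even in partly activated cells, while a smaller particle effect could be masked, or exaggerated by priming. Three independent runs would reproduce the same bias. Equal viable counts deal with cell loss, isotypes and Fc block address nonspecific staining, and endotoxin-free particles remove the obvious contaminant, but none provides a cell that never saw the sugar.

You could validate the shortcut by comparing treated and untreated cells across the particle doses in both assays. However, that is more work than maintaining the second flask, and it could simply tell you to keep it. The shared batch would match the micrographs more closely, but those are there to show ingestion, and the functional assays gain nothing from the anchor.

Keep the two flasks and leave the sugar order as it is. Split them from one parent culture for each run, give the sugar only to the cells destined for electron microscopy, and seed the flow cytometry and transwell assays from the untreated one.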